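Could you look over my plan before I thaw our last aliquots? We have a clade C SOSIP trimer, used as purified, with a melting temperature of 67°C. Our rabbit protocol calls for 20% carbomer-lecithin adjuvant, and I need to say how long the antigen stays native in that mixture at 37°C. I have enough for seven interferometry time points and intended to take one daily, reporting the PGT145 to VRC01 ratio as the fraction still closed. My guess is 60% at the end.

In carbomer-lecithin at 37°C, even a thermostable unfixed trimer can lose all detectable binding within three days, with apex and CD4-binding-site signals falling together. Your daily samples could be mostly blanks, and your ratio would hide the shared loss.

Spend your seven points on 0, 2, 6, 12, 24, 48 and 72 hours, and read the later ones at the lowest practical dilution. For each antibody separately, calculate 100 × response at time t / untreated starting response, within the linear range. Report raw F105 binding for open forms, and run native gels, since F105 can stay negative while the trimer disappears.

If decay is too fast, consider saponin complexes, which leave roughly half after a week. Alternatively, fix 0.5 mg/mL trimer with 5 mM glutaraldehyde for five minutes at room temperature, quench with 50 mM glycine at pH 7.5, deplete open forms by antibody affinity and repurify by size exclusion. Check apex binding, then retest beside unfixed protein.

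These expectations rest on few trimers, and rapid decay in vitro does not prove that your immunization will fail.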